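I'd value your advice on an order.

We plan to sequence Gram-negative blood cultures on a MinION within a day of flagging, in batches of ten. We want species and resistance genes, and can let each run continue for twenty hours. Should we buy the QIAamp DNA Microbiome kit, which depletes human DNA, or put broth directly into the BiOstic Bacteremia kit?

Both routes end at a detector that receives everything in the tube. Substances that come through an extraction can suppress detection, however much target is present. Purified DNA from sheep nasal swabs, for example, can inhibit a mycoplasma PCR so badly that diluting it uncovers additional carriers.

For you, the vulnerable component is the pore. Depletion kits can yield impure extracts whose libraries quickly kill pores, probably because contaminants carry over. A higher bacterial percentage could then mean far fewer bacterial reads, and missed resistance genes. Some laboratories do succeed with depletion, but you have little to win: about two thirds of the sequence is microbial already, making the best gain roughly 1.6-fold.

Buy the BiOstic kit, and start with 1–1.5 mL of untreated broth so that its own inhibitor removal does the cleaning. Check A260/230 on every extract. Below 2.2, use 1.8× AMPure XP beads and measure again before pooling. Then let software remove the human reads.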